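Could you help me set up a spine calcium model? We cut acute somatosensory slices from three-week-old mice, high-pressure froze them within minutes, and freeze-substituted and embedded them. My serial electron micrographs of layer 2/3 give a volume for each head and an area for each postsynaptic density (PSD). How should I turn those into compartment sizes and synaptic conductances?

Images like yours arise when freezing immobilizes tissue before its water is replaced in the cold. Aldehyde immersion with conventional dehydration can shrink heads while sparing PSDs, which calls for separate corrections, but your preparation is already the reference for those corrections.

Use your measured head volumes as compartment volumes, and multiply measured PSD areas by your chosen conductance density. No enlargement is needed. Reports on preparation effects are mixed, and slicing itself can cause swelling, so inspect your images for swollen dendrites and test the model's sensitivity to volume.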